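To learn whether resting protects cells from stress, biologists sort them into resting and dividing groups, apply the stress and count survivors. But stress sends many dividing cells into rest, and their good survival lifts their original group's average. The protection seems slight until the converts are tracked separately.

The difficulty is a general one. When a single figure covers things that behave differently, a sharp contrast in one of them is blurred by the rest.

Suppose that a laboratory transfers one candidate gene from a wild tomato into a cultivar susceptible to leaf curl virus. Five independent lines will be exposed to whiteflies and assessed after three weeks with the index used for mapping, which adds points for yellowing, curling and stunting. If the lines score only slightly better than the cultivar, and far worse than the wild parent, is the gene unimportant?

The index is a mixed group too, with symptoms for members. If yellowing vanished while curling and stunting remained, most of the points would stay, and a valuable gene would look marginal. Unlike the cells, the plants need no reclassifying, because the parts to be separated are all visible on each one.

In Arabidopsis with a related virus, a lone gene can reduce viral DNA more than tenfold and keep leaves green while they go on curling. Tomato may differ, so the laboratory should check before concluding anything. It should score each symptom blind, on several dates, compare each with the susceptible cultivar, and measure viral DNA in young leaves. Less virus and at least one reduced symptom, repeated across independent lines, would establish resistance. Whatever symptoms remain should be reported as incomplete protection, with no requirement to match the wild parent.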